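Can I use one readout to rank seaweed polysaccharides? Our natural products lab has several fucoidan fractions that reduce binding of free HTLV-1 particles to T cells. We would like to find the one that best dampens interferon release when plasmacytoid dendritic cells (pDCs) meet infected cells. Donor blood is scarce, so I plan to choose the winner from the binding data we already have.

Your best blocker could turn out to raise interferon. Infected cells hold virions in a surface matrix that may shield them, and long sulfated chains may fasten pDCs to it. Heparin can increase contacts and interferon in this setting without measurably altering transmission, although the evidence is narrow and may not extend to fucoidan. Titrate each fraction on intact co-cultures against donor-matched untreated wells. Count conjugates at 4–5 hours and rank by interferon at 20–24 hours. Include a soluble TLR7 agonist with each fraction to catch direct effects on pDCs, and test any transmission claim independently.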